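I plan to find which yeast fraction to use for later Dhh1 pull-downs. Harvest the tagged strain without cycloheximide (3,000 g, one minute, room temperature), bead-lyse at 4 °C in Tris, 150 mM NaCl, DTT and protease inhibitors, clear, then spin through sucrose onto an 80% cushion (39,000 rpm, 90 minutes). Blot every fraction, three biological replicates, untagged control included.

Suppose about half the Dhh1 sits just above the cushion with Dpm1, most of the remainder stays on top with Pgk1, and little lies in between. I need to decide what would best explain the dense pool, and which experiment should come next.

I first need to ask what could reach that cushion. Without detergent, bead lysis leaves ER vesicles that collect there, as Dpm1 shows, while Pgk1 staying on top argues against much trapped cytosol or unbroken cells.

Could omitting cycloheximide have set the pattern? Ribosomes can run off during harvesting, freeing mRNA for Dhh1-containing granules. But a one-minute spin, followed by prompt chilling, seems unlikely to drive half the Dhh1 into large particles that survive lysis. Runoff and the magnesium-free buffer also work against intact polysomes, and surviving polysomes should spread Dhh1 through the intermediate fractions, which are nearly empty. I would keep the harvest as it is.

The more serious alternative is that P-bodies or aggregates reach the cushion independently of membranes, since it collects all sorts of fast-sedimenting material. However, P-bodies are small in unstressed, growing yeast, and dilution into 150 mM salt should tend to dissolve them. They could contribute, but I doubt they explain half the protein. Other membranes collect there too, so overlap with Dpm1 cannot single out the ER.

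My best reading is therefore a membrane-associated Dhh1 pool, plausibly on ER, alongside a soluble pool. I would test this next by flotation, loading the dense fraction beneath a sucrose or iodixanol gradient, with and without about 1% Triton X-100, and blotting for Dhh1, Dpm1, Pgk1 and a ribosomal protein. I expect Dhh1 to float with Dpm1 and detergent to abolish that. If Dpm1 floats while Dhh1 stays behind, I would favour granules or aggregates. A parallel RNase treatment would test whether RNA provides the tether. If Dhh1 floats, I would do separate pull-downs from the floated and soluble pools, each with its matching untagged fraction.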